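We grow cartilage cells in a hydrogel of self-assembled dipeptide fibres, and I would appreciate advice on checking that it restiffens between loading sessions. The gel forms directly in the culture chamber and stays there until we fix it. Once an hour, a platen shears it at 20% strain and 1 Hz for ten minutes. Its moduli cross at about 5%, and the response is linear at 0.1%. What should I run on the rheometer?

Most people would first yield the gel a little beyond its crossover and watch G′ return, and here that is right. This becomes misleading when use involves several hundred percent strain, as in spreading, which can ruin fibres that withstand gentler yielding. Your gel forms in its chamber and only ever sees 20%.

At culture temperature, measure baseline G′ at 0.1%, then alternate ten minutes at 20% with fifty minutes at 0.1% for four cycles. Divide each recovered modulus by the original baseline to get the fraction of stiffness retained.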